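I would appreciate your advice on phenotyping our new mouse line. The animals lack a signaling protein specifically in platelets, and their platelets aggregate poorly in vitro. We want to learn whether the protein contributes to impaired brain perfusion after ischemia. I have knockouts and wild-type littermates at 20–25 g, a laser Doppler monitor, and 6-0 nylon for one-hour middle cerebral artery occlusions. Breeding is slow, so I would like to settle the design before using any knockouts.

The standard design compares genotypes using uncoated nylon, but wild types may regain most of their flow spontaneously, concealing any protection from the deletion. Give the occlusion a thrombotic component instead. After heat-blunting, repeatedly dip each filament in platelet-activating fibrillar collagen (1 mg/ml) and let it air-dry, building up about 5 µg. Wild-type flow should then stay roughly two thirds below baseline, leaving room for knockouts to do better. This rests on little evidence, so try size-matched coated and uncoated filaments in wild types first. Commit your knockouts once the deficit reliably lasts an hour after withdrawal.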